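Three hours in bafilomycin can make a well-fed cell display a signal typical of starvation. The drug is added to halt digestion in the cell's recycling pathway so that traffic can be measured, but it also triggers this upstream signal, probably through reactive oxygen. Against that raised baseline, real starvation can look unimpressive.

A baseline can also sink. One cell cycle reporter system includes a tagged histone that can slow growth, possibly by upsetting DNA packaging. If every culture carries it, even the controls run slow. In each case, the supposedly untreated group has been treated by the assay.

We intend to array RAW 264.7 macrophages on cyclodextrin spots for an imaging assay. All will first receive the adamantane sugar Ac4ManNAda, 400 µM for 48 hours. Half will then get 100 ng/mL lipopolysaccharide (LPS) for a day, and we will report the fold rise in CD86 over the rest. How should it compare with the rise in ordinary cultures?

| Given to all groups | Supposed baseline | Actual baseline |
|---|---|---|
| Bafilomycin | Fed signalling | Raised signalling |
| Tagged histone | Normal growth | Slowed growth |
| Adamantane sugar | Resting macrophages | Activated macrophages |

With an inflated denominator, the fold rise will probably be smaller, and the cells could be misjudged as insensitive to LPS.

The last row is a known property of this line. Even without cyclodextrin, labelling increases CD11b and raises CD86 and F-actin roughly as much as LPS does. It induces no nitric oxide, so a negative Griess test is no reassurance.

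Measure the normal LPS response in unlabelled cells. Then, off the array, compare vehicle with full reagent, amantadine (up to 800 µM) and ManNAc (fivefold higher). Adamantane being the likely cause, expect amantadine, the free tag, to reproduce some activation, and ManNAc, the bare sugar, to leave the markers unchanged.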